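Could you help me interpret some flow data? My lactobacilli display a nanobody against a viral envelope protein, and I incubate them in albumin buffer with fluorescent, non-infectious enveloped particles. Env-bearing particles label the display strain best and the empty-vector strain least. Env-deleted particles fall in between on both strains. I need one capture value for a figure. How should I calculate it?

This pattern arises when particles reach the bacteria by two routes. One is your nanobody. The other is probably bacterial lectins holding glycoproteins inherited from the producer cells, an interaction that albumin does not prevent. Particles without Env can bind more by that second route, so treating them as a blank makes capture look too small.

Make fresh PBS containing 2% BSA and 50 mM methyl-α-D-mannopyranoside to compete for the lectins. Match the stocks by capsid content, and repeat your four combinations with 3 × 10⁷ washed cells each. After 4–5 hours at 4°C, wash, fix in 4% formaldehyde, and count fluorescent bacteria.

Run a sugar-free set too, as this has not been established across strains. Both intermediate readings should drop severalfold while your highest reading stays put. If they persist, vary the sugar concentration or try another competitor.

For the figure, use Env-bearing particles in sugar and plot display minus empty-vector signal, with all four readings beside it. Skip the sugar if your nanobody recognizes mannose or you want natural adhesion included.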